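A brain imager would naturally assume that activity rising with an option's value is a value signal. Yet confidence rises with value and also tracks the activity. Unless it is rated and entered in the regression, its share can be credited to value.

A biochemist likewise assumes that a flavoprotein radical keeps its spectrum when a partner binds. Binding can lower its absorbance, possibly by shielding the flavin, so a fit using the separate proteins' spectra undercounts radicals. Each analysis settles something in advance and passes the error to its estimate.

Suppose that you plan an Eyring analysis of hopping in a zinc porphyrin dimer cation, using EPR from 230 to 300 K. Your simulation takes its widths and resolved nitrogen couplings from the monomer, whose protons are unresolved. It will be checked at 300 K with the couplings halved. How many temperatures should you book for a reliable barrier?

Extra temperatures cannot repair an assumption shared by every point. Like confidence, the protons have no term of their own. Like the radical's spectrum, their contribution changes in the pair, because hopping narrows it. Theory predicts poor fits or inflated rates, which could distort the barrier.

Passing the 300 K check demonstrates neither negligible protons nor fast-limit exchange. Proton narrowing probably cancels hopping broadening there, and nitrogen-only exchange simulations can still fail. Allocate instrument time as follows.

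1. Record frozen-solution proton ENDOR of the dimer and a linker-bearing monomer, and confirm that they match.
2. Simulate the ENDOR, and add the largest isotropic proton couplings, perhaps five, to the exchange model.
3. Book monomer and dimer at every temperature, for example in 10 K steps.
4. Refit each residual monomer width with the expanded model at negligible exchange.
5. Fix those widths, and fit only the dimer's rate at each temperature.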